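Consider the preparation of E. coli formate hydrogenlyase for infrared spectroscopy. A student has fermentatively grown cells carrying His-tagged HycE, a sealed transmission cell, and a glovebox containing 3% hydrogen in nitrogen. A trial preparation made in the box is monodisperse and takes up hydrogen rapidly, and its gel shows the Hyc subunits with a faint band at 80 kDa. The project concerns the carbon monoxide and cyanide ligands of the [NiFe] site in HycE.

The customary approach is to purify an oxygen-sensitive enzyme anaerobically, and its weakness is that protecting cofactors does not guarantee keeping loose subunits. Under hydrogen, formate hydrogenlyase loses nearly all of its 80 kDa subunit, FdhF. When the aim is to map FdhF contacts, the complex should be purified in air, where some remains bound.

Here, however, the signal comes from the [NiFe] site within HycE, which stays active without FdhF. The faint band is no obstacle. Air would appear only as a source of harm, since it damages the site of interest and lowers hydrogen uptake roughly 20-fold.

The student should therefore continue in the glovebox with deoxygenated buffers. The membranes are extracted with 0.5% LMNG, and the complex is captured on nickel resin and gel-filtered in 0.005% LMNG. The earlier main species is collected because it retains the membrane subunits. After confirming hydrogenase activity, the student concentrates the protein and seals the transmission cell inside the box. The gas composition should be recorded, since hydrogen influences which redox states appear in the spectrum.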